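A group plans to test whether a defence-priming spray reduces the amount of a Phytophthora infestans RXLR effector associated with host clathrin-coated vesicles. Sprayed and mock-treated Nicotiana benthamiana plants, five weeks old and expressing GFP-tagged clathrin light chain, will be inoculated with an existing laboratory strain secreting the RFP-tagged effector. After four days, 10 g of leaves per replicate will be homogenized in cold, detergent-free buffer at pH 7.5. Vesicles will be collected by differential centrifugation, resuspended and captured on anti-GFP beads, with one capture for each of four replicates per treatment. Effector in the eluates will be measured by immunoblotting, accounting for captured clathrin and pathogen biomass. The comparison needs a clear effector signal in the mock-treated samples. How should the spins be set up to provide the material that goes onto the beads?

We would ordinarily clear debris, remove larger organelles, then pellet vesicles at about 100,000 g. Before settling on that, we should ask how we could recover plenty of clathrin on the beads yet see no effector in the mock samples.

Too little force is unlikely, since an hour at that speed pellets coated vesicles. Without detergent, their membranes should retain the cargo. Differences in infection and capture are already accounted for, although normalization cannot rescue a missing band. Effector may be scarce, but 10 g of leaves at four days is a reasonable start.

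The weaker assumption is that the coat stays on. Our tag is on clathrin, while the effector should be inside the membrane. Coats are stabilized near pH 6.5 with magnesium and can come off at pH 7.5, especially during long handling in dilute extracts. We might then capture shed clathrin and wash away the vesicles, with a perfectly convincing GFP blot. We don't know that this happens here, but no choice of speed would repair it, and changing buffer costs almost nothing. Anti-GFP beads generally still bind at pH 6.5.

A hard clearing spin could also discard vesicles caught up with larger membranes. Because the beads supply the selectivity, we can afford to clear gently.

So let's spin at 4 °C, using 1,000 g for ten minutes, 5,000 g for ten minutes, then 100,000 g for an hour, and gently resuspend that whole final pellet for capture. From homogenization through the bead washes, we should use detergent-free MES at pH 6.5 with about 0.5 mM magnesium chloride and 1 mM EGTA. Before committing the eight captures, we should take one spare infected mock sample through, blotting the pellets, final supernatant, unbound material and eluate for both tags.

We can be fairly confident of recovering coated vesicles this way, but only moderately hopeful of a clear effector band until that sample shows one.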